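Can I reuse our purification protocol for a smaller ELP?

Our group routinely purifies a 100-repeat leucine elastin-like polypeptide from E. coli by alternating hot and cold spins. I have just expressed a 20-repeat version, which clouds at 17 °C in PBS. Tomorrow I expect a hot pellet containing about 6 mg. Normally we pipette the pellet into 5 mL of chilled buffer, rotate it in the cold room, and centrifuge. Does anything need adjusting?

Best answer: Bath sonicate the resuspended pellet on ice before the cold spin, and keep its time above 17 °C as short as you can. Unlike your long construct, a short leucine ELP may remain aggregated even in the cold room. The spin then removes it along with the contaminants.

Heat just long enough to aggregate it, centrifuge at once, and chill the pellet immediately, since even room temperature exceeds its transition. Use more than 15 mL of ice-cold buffer to bring your 6 mg below 0.4 mg/mL. Extra volume alone may not dissolve it, so sonicate for an initial 30 minutes with the ice topped up.

Not every lab sees this behavior, and the numbers are only starting points. Check yours by spinning a small sample cold and running both fractions on a gel. If the ELP is in the pellet, add cold buffer and sonicate longer before committing the batch. Use as few cycles as possible, and repeat the sonication after thawing concentrated stocks.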